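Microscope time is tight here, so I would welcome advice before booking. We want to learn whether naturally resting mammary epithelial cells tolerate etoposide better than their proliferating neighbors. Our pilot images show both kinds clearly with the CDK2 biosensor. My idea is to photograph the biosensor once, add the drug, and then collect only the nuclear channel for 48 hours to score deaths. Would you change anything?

Leave the biosensor channel on for all 48 hours, imaging about every 12 minutes. Etoposide can push a large share of proliferating cells into rest, and a single photograph would credit their survival to proliferation, concealing any benefit of resting.

Score three kinds of lineage separately: resting beforehand, entering rest after dosing, and proliferating throughout. Verify the difference using only deaths after a fixed classification time, since early casualties had no chance to switch. Also book wells for p21-deficient cells, which lack spontaneous quiescence. Protection predicts that etoposide will cost them more than wild-type cells, relative to vehicle.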